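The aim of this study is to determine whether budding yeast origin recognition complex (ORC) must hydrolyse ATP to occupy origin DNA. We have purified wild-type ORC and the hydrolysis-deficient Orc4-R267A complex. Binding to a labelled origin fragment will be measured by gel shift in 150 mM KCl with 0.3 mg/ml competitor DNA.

The primary comparison will be wild-type ORC with ATP versus slowly hydrolysed ATPγS, which supports similar binding. We will calculate shifted/(shifted + free) below saturation, normalise to wild type with ATP on the same gel, and check ATPγS turnover in long incubations.

Orc4-R267A will not decide the question. Although it looks normal in milder footprinting assays, under our conditions it lacks the roughly sevenfold stimulation of binding that ATP gives wild type. Wherever the mutant fails but wild type with ATPγS binds, we will not attribute the failure to lost hydrolysis.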